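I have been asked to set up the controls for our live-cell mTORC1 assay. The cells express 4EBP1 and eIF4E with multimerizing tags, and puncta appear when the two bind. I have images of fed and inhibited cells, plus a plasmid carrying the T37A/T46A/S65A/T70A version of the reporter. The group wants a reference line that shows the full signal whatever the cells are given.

That plasmid won't do. In this kind of reporter, the four-site mutant still gains puncta when mTORC1 is inhibited, probably through other, unmapped sites, so fed cells would understate my maximum. I'll change every remaining serine and threonine in 4EBP1 to alanine too. Replacing the RAIP docking motif with alanines is my less thoroughly characterized fallback. Labs disagree about the residual response, so I'll test old and new constructs with vehicle or 50 nM Torin1 for about 12 hours, at matched fluorescence. My reference must score equally high in both conditions.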